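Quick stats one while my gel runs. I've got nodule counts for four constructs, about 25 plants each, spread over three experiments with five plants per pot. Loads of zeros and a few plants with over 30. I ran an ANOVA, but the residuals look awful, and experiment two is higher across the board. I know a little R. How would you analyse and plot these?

Use a negative binomial mixed model, which handles the skew and accounts for plants sharing a pot. With one row per plant, a unique ID for every pot and experiment coded as a factor, load glmmTMB and run:

fit <- glmmTMB(nodules ~ construct + experiment + (1 | pot), family = nbinom2, data = d)

Experiment goes in as a fixed effect because three levels are too few to estimate a variance well. That absorbs the higher counts in experiment two, provided the constructs were represented across experiments. If each pot holds one construct, you really have about five replicates each, so expect wide intervals.

Check the fit with DHARMa, using simulateResiduals(fit, plot = TRUE) and testZeroInflation(fit). The negative binomial often accommodates plenty of zeros, so add ziformula = ~1 only if there's an excess. If failing to nodulate at all is the interesting phenotype, analyse presence or absence with a binomial model too.

For comparisons, make your control the first factor level and run emmeans(fit, trt.vs.ctrl ~ construct, type = "response") from the emmeans package. This gives fold changes with adjusted p values.

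Plot every plant as a jittered point in ggplot2, coloured by experiment, with model means and 95% confidence intervals on top. A square root axis keeps the zeros visible, and faceting by experiment shows whether the ranking holds.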